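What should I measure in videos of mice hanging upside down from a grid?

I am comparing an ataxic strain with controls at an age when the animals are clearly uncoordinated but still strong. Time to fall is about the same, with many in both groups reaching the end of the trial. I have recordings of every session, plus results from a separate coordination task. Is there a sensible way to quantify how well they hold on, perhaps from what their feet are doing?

Healthy mice let go with their hindlimbs much more often than ataxic mice that are still strong. They clamber about and occasionally hang from their forepaws, while poorly coordinated animals keep their hindpaws fastened and take short breaks. The likely explanation is that surrendering support takes ability. A simple count of feet off the grid can thus identify the wrong group as impaired.

Have someone unaware of genotype score the recordings as follows.

1. Record a hindlimb release each time the hindpaws detach while the forepaws maintain their hold. Take a higher count as better for now, and never merge it into an error score. This matters most.
2. Record plain failures elsewhere. These are obvious missed grasps and losses of grip followed immediately by falling.
3. Record how often the hanging mouse goes still and for how long altogether. Higher values suggest poorer function. Expect stops of only two or three seconds on average, so that demanding 3 s would exclude many. Start near 1 s and finalise the rule on coded practice videos.
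4. Record forelimb releases on their own, leaving their meaning open.
5. Record time to fall and how many animals finish the trial. Two groups can both approach the limit while moving very differently.

You can compare raw counts when hanging durations are alike. Otherwise, use events divided by seconds hanging, and immobile seconds divided by seconds hanging.

Then test each measure against your other task with a Spearman correlation. Do this within genotypes, so that the strain difference cannot manufacture a relationship. Releases that track poor coordination or early falls may really be failures in your animals.

That check matters because the approach is not established across models, ages or sexes. It cannot show that releases are deliberate, or distinguish ataxia from tiredness or low exploration. Once marked weakness or hindlimb paralysis develops, dangling may indicate impairment and latency may serve you better.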